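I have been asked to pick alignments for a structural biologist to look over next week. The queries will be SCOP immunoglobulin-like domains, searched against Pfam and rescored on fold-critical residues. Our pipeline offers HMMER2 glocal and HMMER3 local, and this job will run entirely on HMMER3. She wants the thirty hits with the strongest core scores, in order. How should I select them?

These numbers arise when a program aligns a query to a model and the core positions are scored again. Wrong hits then look more significant from HMMER3 than from HMMER2, so comparing or merging their outputs calls for separately calibrated cutoffs.

Here, though, every row will come from HMMER3, and all she needs is an order. Ranking within one program requires no calibration, and the same thirty would lead the list afterwards anyway. I will sort by fold-critical E-value, smallest first, and send her the top thirty.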